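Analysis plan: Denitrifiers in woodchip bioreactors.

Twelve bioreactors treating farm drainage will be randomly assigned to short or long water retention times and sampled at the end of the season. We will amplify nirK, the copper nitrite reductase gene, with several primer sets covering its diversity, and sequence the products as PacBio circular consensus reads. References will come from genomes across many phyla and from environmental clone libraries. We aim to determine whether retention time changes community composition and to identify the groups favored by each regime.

The usual pipeline would classify reads against plain organismal lineages, but nirK has moved between distant taxa, and one genome can hold divergent copies. Similar references therefore bear unrelated names, which divides bootstrap votes and can leave many OTUs identified only as Bacteria. Accurate reads cannot repair conflicting labels, so we will build gene clades into the taxonomy.

1. We will align reference proteins and build a tree containing members of published clades. Where no scheme applies, we will define and name well-supported clades.
2. Each gene copy will be labeled by its own position, regardless of its host. Uncertain placements will be marked unassigned.
3. Environmental clones within clades will be retained with missing ranks padded, because they may be the nearest relatives of woodchip organisms.
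4. Every rank will receive the prefix, as in `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`, with archaeal references treated likewise. This central step lets support accumulate for a clade when the phylum is ambiguous, and keeps a taxon's different clades apart in summaries.
5. For each primer set, quality-filtered, chimera-free reads will be clustered with OptiClust, initially at 97% similarity. Abundance-based greedy clustering can draw distinct sequences into large OTUs, reducing taxonomic resolution and masking treatment differences.
6. Representatives will be classified with mothur's classify.seqs, beginning at a permissive cutoff of 50. This value refers to bootstrap support rather than identity.
7. Evidence for the benefit is limited, and accuracy is unestablished. We will compare the fractions assigned at each rank using identical references with and without prefixes. Error rates on held-out references will determine the final cutoff.
8. Retention time will be tested by PERMANOVA, with bioreactors as replicates, across ten rarefactions to check stability. We will use each full OTU table, since differences may lie outside the most abundant OTUs.
9. Responding OTUs will be confirmed on the protein tree and reported by clade and deepest supported taxon.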